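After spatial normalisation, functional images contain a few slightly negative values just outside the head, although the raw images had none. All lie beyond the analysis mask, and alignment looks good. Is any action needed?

No action is needed. Small negative values are an expected result of the interpolation used in normalisation. Higher-order methods such as B-spline, sinc and Lanczos give some neighbouring voxels negative weights, so they can undershoot slightly where bright tissue meets a near-zero background.

Since yours lie outside the analysis mask and alignment is good, carry on with the analysis. There is no reason to switch to trilinear interpolation, which would avoid the negatives but add blur. If a later tool requires non-negative input, set them to zero in a copy, for example with fslmaths input -thr 0 output.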